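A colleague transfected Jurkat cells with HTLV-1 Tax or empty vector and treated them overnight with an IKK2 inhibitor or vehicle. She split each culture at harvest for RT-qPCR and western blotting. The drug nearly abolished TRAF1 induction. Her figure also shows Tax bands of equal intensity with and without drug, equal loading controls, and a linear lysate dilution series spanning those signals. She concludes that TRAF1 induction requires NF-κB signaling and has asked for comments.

Tax protein is equal in the very cultures that supplied the RNA. That matters because blocking NF-κB in T cells can destabilize Tax despite steady mRNA, making a target fall for lack of its inducer. Drugs, dominant-negative IκBα and NF-κB-defective mutants all carry that risk. The effect varies between laboratories, so each experiment needs its own quantitative blot, and she has one. Since Tax did not fall, no plasmid titration is needed. Her usual reading stands, and she can report that the result supports NF-κB-dependent induction of TRAF1.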